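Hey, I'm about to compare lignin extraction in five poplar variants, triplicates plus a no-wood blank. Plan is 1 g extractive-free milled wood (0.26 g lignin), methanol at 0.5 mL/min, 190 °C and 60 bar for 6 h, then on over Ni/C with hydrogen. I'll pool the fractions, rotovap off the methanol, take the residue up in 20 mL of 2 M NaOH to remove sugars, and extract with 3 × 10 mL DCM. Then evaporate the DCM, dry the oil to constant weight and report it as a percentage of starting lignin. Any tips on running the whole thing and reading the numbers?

The 2 M NaOH is the step I'd change. Your products are mostly phenols, such as propyl- and propanol-substituted guaiacols and syringols plus their dimers and oligomers, with pKa values around 10. At about pH 14 they'll be almost entirely phenolates and will stay in the water with the sugars. You have 40 mmol of hydroxide against roughly 1 mmol of phenol at most, so the sample won't neutralise it, and three DCM extractions won't make up the loss.

You'd weigh a small residue of mostly neutral material, and every variant would look barely delignified. The triplicates could agree nicely and the blank could be clean while the ranking meant nothing.

Use 20 mL of plain water instead, partitioning the residue between that and DCM. The sugars still go into the water, and the lignin oil goes into the DCM. Rinse the flask with DCM too, since the oil sticks. If anything has already gone into base, acidify it promptly to about pH 2 on ice before extracting, because phenolates oxidise in air.

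Then dry the DCM over sodium sulfate, evaporate it, and reach constant weight gently so you don't strip off monomers. Subtract the blank and divide by each variant's own lignin content; with 0.26 g, 130 mg of oil is 50%. That figure approximates lignin extracted, and measuring Klason lignin in the spent wood will give you an independent check.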